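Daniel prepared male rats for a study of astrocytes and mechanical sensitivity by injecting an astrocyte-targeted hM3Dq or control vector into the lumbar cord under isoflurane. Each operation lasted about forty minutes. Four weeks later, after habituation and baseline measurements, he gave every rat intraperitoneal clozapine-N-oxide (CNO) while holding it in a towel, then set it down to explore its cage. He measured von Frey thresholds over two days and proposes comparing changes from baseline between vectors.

Daniel's comparison is sound. Anesthesia becomes a concern when it covers the first minutes of astrocyte Gq activation. The touch and movement input that appears to favor stronger nociceptive synapses is then missing, and later hypersensitivity can fail to develop. His isoflurane, however, was given for surgery four weeks before the receptor was activated. When CNO took effect, the rats were awake and exploring.

He should go ahead with the ordinary analysis. At each test time, he subtracts each rat's baseline from its threshold, averages those changes within each vector group, and subtracts the control mean from the hM3Dq mean. He should report that difference with a confidence interval, using the rat as the experimental unit and accounting for repeated measurements. A negative difference indicates mechanical hypersensitivity. Because both groups had surgery and CNO, the comparison allows for their shared effects.

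Routine histology should confirm expression in dorsal horn astrocytes. Nothing in his schedule calls for an extra anesthesia group or a repeat experiment.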